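Dear colleague,

An average over unlike members can make a strong feature of one group look faint and universal.

Yeast geneticists average DNA packaging across a catalogue of unstable transcripts and see a mild dip at their ends. It comes mainly from a minority of entries, possibly misclassified stable transcripts, and the confirmed members lack it.

Formulators can see a steady mean size in a drug suspension that is growing needles, probably fed by dissolving fine particles. The abundant small particles dominate the reading. In both cases, the groups need separate inspection.

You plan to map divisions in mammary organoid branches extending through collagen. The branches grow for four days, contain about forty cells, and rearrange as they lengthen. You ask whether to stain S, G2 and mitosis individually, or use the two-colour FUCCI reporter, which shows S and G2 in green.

Green is your catalogue, and the G2 cells are the group whose location it could blur. In tumour strands, cells can replicate behind and move forward in G2, leaving leaders with the least EdU labelling but the most divisions. Here the groups may actually cancel, so you could wrongly report evenly spread growth. Results vary between labs, and your branches need their own test.

Choose the stains: EdU, phospho-histone H3 for mitosis, and cytoplasmic cyclin B1 without phospho-histone H3 for G2. Look for G2/S rising towards the tip. If it does, use EdU pulses of 15 to 120 minutes, fixing at once, to see whether older, unlabelled G2 cells lie further forward. Then confirm the division sites live.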